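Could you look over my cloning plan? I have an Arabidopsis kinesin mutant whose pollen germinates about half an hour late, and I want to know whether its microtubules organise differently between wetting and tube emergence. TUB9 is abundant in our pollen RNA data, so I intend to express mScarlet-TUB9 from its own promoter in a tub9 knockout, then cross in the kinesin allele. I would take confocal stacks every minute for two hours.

Build LAT52::mCherry-MBD instead, placing the fluorophore at the N-terminus of the MAP4 microtubule-binding domain. It labels grains as well as tubes. Your fusion can label tubes, but tagged tubulins stay mostly diffuse in grains, even with native promoters and knockout backgrounds, so you would miss your window. EB1 fusions fail too.

Transform wild type and choose a moderate expresser, which should germinate, grow and set seed normally. Confirm that before crossing. Other labs report mixed results, so also compare grains and tubes with wild-type anti-β-tubulin staining, rejecting lines with extra bundling.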